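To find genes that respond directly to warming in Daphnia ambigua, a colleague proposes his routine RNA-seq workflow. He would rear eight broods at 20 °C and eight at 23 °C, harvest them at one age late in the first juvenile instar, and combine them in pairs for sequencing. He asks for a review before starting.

Matching ages and pooling could conceal differences between broods. In Daphnia pulex R9, same-age broods late in this instar form two expression groups, probably reflecting molt phase. If ambigua does likewise, group differences could pass for warming responses.

Sequence broods singly, and color a principal component plot by treatment and the premolt genes kkv and nvd1. If the markers are uniform, proceed normally. If they separate the temperatures completely, try timing molts first. If they track groups containing both temperatures, try a marker-adjusted comparison within one group, and present the uncorrected results beside it.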